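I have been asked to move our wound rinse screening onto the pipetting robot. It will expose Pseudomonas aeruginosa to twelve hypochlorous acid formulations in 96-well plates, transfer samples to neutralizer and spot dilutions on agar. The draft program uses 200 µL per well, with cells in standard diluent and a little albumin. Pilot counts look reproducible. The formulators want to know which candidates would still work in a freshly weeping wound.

What will use up chlorine in these wells? Very little, as drafted. Exudate carries protein breakdown products that probably react more readily than folded albumin, so I could overrate a formulation by several logs. Matching total protein with albumin and erythrocytes could make me discard a useful one. Shrinking the volume changes none of this chemistry.

The essential edit is to the cell reservoir. I will suspend the bacteria in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. The robot will combine 20 µL of that with 20 µL of 3 g/L bovine serum albumin, wait two minutes and add 160 µL of rinse. Each well then holds 2 g/L peptone and 0.3 g/L albumin. Transfers to neutralizer follow at 1, 5 and 15 minutes, since killing may merely be delayed.

I will reserve columns for the standard clean and dirty loads. Support for the recipe is narrow, so I also want wells with sterile-filtered acute exudate replacing the albumin and cells in standard diluent. A formulation that leaves countable survivors will show whether the two agree.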